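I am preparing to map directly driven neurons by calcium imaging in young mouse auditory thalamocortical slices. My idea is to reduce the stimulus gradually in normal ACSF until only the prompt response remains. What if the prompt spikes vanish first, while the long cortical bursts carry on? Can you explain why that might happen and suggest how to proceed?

Those bursts, called UP states, can indeed need less current than detectable prompt spikes. Evidence is thin, and the explanation is open. Perhaps a handful of excitable layer 5 cells ignite them, or perhaps the electrode misses scattered direct spikes. Reducing the stimulus further risks losing your targets.

Check both thresholds in layers 4 and 5 over about 10–150 μA. If the pattern holds, change the bath to 4 mM calcium and 4.2 mM magnesium, substituting chlorides for phosphate and sulfate salts. Choose a current, typically 50–100 μA, where four pulses at 40 Hz give bursts on successive trials before the change and none after it. Make sure the early field potential survives, then image, expecting a tenth to a fifth of the former count.

Patch a few cells to verify short, consistent latencies, and test for antidromic spikes in 10 μM CNQX plus 40 μM APV. Even with the field potential intact, the new bath can stop direct responders from firing, so treat the remaining cells as a possibly biased sample.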